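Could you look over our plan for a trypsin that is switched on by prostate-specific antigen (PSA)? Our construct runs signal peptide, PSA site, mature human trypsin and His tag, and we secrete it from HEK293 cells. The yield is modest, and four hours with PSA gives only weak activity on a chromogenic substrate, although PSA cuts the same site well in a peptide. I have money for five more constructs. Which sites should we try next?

First rebuild the site you have, with trypsinogen's entire native propeptide in front of it. The order is signal peptide, acidic propeptide, PSA site, mature trypsin and His tag. PSA must cut exactly at the mature N-terminus, which also removes everything upstream.

Your construct lacks the acidic, enterokinase-cleavable segment. That omission can lower expression and leave activity after activation severalfold lower, so five new sites in that scaffold could all disappoint.

Express the old and new versions side by side, and record yield and activity per milligram separately. Matching protein mass does not match the amount of activatable zymogen. Run a time course with and without PSA, then divide activated Vmax by untreated Vmax at the plateau. Confirm propeptide loss by immunoblot and the cut position by N-terminal sequencing.

The evidence for this design is narrow, so let that pair show its benefit before you order more sites in it. Keep enterokinase out of your samples because it still activates the construct, and remember that serum inhibitors can block PSA.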